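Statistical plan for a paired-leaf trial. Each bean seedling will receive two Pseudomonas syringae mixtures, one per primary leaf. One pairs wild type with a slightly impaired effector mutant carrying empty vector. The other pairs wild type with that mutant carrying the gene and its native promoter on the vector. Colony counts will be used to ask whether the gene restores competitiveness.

The primary endpoint will be day 14. Plasmid rescue of such mutants in bean lags behind their defect, so a day 4 test would misclassify a functional construct. Early harvests will serve to establish the defect.

For each leaf, we will divide the output mutant-to-wild-type ratio by the input ratio and take its logarithm. Because defects can fade unaided, we will compare the two leaves of each plant by paired t-test. We will declare rescue if the complemented mixture scores significantly higher at day 14.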